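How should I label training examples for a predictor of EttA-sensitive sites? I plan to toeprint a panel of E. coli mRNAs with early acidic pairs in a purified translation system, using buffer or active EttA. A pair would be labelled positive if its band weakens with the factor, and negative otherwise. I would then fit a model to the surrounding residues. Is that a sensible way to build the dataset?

That rule would put real sites in your negative class. It works for yjbJ, whose buffer band is cleared by EttA. It fails for aceB, which has no motif band under either treatment, and for mgtL, whose band appears when EttA is added. Your model could end up learning which sites are easy to see.

Add a reaction containing 5 µM EttA-EQ2 beside buffer and 5 µM active EttA. This ATPase-deficient variant brings out the aceB site and strengthens the mgtL band. It also produces an initiation band irrespective of the motif, so identify the start with retapamulin. Run the same three treatments after mutating both acidic residues to Asn or Gln, and count only bands unique to the native mRNA. Allow them to map just beside the pair.

You also need protein output with and without EttA, because an empty gel cannot establish a negative.

Label a site positive when output responds and neutralisation removes both the response and the band. Use nonresponsive templates as negatives, and hold unresolved ones out of training.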